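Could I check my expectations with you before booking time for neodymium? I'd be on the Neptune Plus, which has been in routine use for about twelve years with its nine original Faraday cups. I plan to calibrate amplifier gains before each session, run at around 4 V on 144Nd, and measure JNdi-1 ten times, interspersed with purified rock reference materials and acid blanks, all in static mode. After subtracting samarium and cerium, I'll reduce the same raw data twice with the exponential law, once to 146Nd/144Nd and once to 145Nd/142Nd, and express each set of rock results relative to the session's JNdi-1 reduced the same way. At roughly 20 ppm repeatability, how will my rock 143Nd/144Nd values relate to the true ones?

The first thing I'd consider is the age of those cups. Gain calibration corrects the amplifiers, but it does not measure how efficiently each cup collects ions, and twelve years of use can change that. In static mode each isotope stays in one cup, so efficiency differences pass into the ratios. Your uncorrected 143Nd/144Nd could plausibly be off by tens of ppm, and by different amounts in the two reductions because they use different cups.

However, a fixed efficiency error passes through the exponential law as an essentially constant multiplier. Your rocks and JNdi-1 use the same cups, at similar intensity, with nearly identical isotope proportions, so that multiplier divides out when you reference each reduction to its own JNdi-1 mean. To survive, the error would have to change by around 20 ppm between interspersed samples and standards. Wear accumulates over months and years, so that is unlikely with matched 4 V beams and stable peak positions.

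The other consideration is mass 142, since residual cerium in the rocks is not shared by JNdi-1. Only about a third of an error in 145Nd/142Nd reaches 143Nd/144Nd, so you would need a 60 ppm error there to cause a 20 ppm shift. Even at Ce/Nd of 0.01, that would require the cerium subtraction to be wrong by roughly 1.5%, far more than expected with a mass-bias-corrected ratio. Natural 142Nd variations in ordinary reference rocks are also too small to matter.

You should get rock values that agree with the true ones, and between the two reductions, within about your 20 ppm repeatability, taking JNdi-1 as about 0.512115. The two uncorrected JNdi-1 means may disagree with each other and with that value, but this will not carry into your referenced rock results. I'd book the time.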